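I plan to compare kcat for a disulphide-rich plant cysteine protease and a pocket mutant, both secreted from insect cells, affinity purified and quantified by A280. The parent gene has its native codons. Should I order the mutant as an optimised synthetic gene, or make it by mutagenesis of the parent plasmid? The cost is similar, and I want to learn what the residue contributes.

Mutate the parent plasmid so that both share a coding background, then express them at one temperature and purify them identically. With enterokinase light chain secreted in E. coli, codon usage or temperature can shift apparent kcat severalfold despite affinity purification. That is only a risk in insect cells, but it is cheap to avoid.

Matching alone will not prove the residue's role. Prepare each protein independently at least twice, compare kcat/Km too, and titrate active sites if possible. Accept only differences that exceed the spread between preparations.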